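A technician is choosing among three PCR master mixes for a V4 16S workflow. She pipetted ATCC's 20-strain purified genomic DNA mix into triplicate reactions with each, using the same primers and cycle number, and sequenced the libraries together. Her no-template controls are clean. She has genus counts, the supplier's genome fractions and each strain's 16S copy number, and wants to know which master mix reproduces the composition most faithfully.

Start with how reads arise. Strain i contributes in proportion to its genome fraction f, its 16S copy number c, its extraction recovery e and its efficiency of amplification and detection a:

observed share(i) = f(i)c(i)e(i)a(i) / Σ fcea.

When the input is whole cells, e can depend on the particular preparation as well as the kit. ATCC's whole-cell mix, for instance, can show about five times its nominal Bacillus with otherwise sound methods. Separating product from kit then requires a second supplier's cell mock.

Here, purified DNA went directly into PCR. She extracted nothing, so e drops out, and a second cell mock would add nothing to this decision. The usual comparison with the label applies:

expected share(i) = f(i)c(i) / Σ fc.

Dividing observed by expected leaves a(i) times a constant for that library. Primers, cycling and sequencing were shared, so consistent differences between treatments reflect the master mixes.

She should sum shares by genus and calculate Bray-Curtis dissimilarity as ½ Σ |observed − expected|. She can then choose the mix with the lowest mean, treating gaps within replicate scatter as ties.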